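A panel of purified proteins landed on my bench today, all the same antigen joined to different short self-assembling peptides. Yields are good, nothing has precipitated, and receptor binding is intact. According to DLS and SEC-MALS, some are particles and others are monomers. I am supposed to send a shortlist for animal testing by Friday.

I shouldn't make particles the price of admission. Even when both sizing methods see only monomer, a fusion may be far more immunogenic than the antigen alone, so some of those belong on my shortlist. Slightly slower release from immobilized receptor, or more signal left in the lymph node at 72 hours, might expose a difference that scattering cannot. Those are unvalidated clues, and I'll use them only to promote candidates. The real test is immunizing alongside the same antigen unfused, at matched dose and adjuvant, and comparing titers and neutralization.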